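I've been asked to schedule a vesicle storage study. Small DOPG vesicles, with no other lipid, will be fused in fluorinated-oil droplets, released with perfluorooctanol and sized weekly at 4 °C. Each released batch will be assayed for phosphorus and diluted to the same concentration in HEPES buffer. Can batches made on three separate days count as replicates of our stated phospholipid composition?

Most people would worry about daily differences in yield, but dilution to a measured concentration takes care of those.

What catches my eye is that we'll describe recovered material by what went in. When components survive collection unequally, that description goes wrong. Washing cells from fibre-injured mouse lungs can understate inflammation, possibly because the most congested regions give up few cells.

With mixed lipids, droplet fusion and release would certainly concern me. DOPC and rhodamine-PE come through about a third as well as DOPG, so DOPG's share can more than double and the zeta potential grows more negative. I'd have to set the recipe from measured retentions and analyse the product.

That requires at least two lipids to choose between. We have one, so however much is lost, the remaining phospholipid is DOPG. I'll book the three days and treat the batches as replicates, with no retention pilot.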